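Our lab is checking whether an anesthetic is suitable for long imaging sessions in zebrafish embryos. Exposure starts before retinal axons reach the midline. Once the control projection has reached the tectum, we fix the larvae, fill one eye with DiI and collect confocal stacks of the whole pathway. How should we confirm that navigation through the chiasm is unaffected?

Most people would check for label in the opposite tectum, but that can persist while many axons stop at the chiasm. Measure what continues. On blinded, identically oriented images, divide the bundle's greatest width beyond the chiasm by its width there, ending your search before any branching. Compare all well-filled larvae with untreated siblings. If ratios fall, inspect both widths and look for midline endings. Score misrouting separately. Support for this ratio comes from one turn in frogs, so first check that it is consistent among your controls.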